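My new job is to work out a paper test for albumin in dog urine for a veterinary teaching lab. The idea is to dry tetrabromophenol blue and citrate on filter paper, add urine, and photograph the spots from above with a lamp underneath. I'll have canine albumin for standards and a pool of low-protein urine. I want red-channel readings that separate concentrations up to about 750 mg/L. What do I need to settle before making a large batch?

The pH is the big choice. Simply copying the conventional pH 3 could cost me a lot, because pH 4 gives two to three times the slope with bovine albumin in saline. That gain hasn't been established for canine albumin or real urine, so I'll compare the two before committing.

Urine also carries its own buffer. Artificial urine reads falsely high with 250 mM citrate at pH 4, so a handsome saline curve won't be enough to choose by. I need both liquids on the bench together.

I'll make two papers, one at pH 3 and one at pH 4, depositing 250 mM citrate and 5 mM dye separately and drying them. Then I'll prepare canine albumin at 0, 300 and 750 mg/L in saline, and add the same amounts to the urine pool. Triplicates of three levels, in two liquids, on two papers come to 36 spots. I'll run them all in one session with the same volume, timing and camera settings.

For each combination I'll plot mean red intensity against added albumin. I want to know whether pH 4 is steeper, whether the middle point stays on the line, and whether urine and saline agree in both blank and slope.

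If the urine reads high, I'll repeat with 500 mM citrate at pH 4. That brings the slope back into line in artificial urine, though errors of up to about 40% remain, so I'll also calculate how well the spikes are recovered. I won't go above 500 mM, where linearity falls off. Since this is a large change in strength, pH 3 goes into the repeat too.

If pH 4 is steeper, stays linear and gives matching blanks and slopes, I'll make the batch that way. If it fails at both strengths, I'll drop to pH 3 and release those cards once spiked urine reads acceptably.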